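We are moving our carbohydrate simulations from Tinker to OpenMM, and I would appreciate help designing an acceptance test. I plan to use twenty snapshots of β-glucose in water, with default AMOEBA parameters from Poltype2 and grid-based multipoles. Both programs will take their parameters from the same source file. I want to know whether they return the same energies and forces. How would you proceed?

The usual test compares single-point energies on identical coordinates, and its blind spot is that two programs can agree perfectly on a physically poor model. That would matter if you were predicting glucose's hydration free energy. There, Poltype2's 0.7 scaling of hydroxyl oxygen quadrupoles gives a result some 4–5 kcal/mol less negative than the prevailing, imperfectly established reference, and I would use unscaled values for dilute solution.

Your programs share one parameter source, however, and are being judged only against each other. The scaling enters both equally, so the ordinary test is the right one.

1. Convert the file, checking units and multipole frame definitions.
2. Match the box, cutoffs, Ewald settings, long-range corrections and polarization scheme, and converge the induced dipoles tightly.
3. Evaluate isolated glucose first, then the solvated snapshots, in double precision and without minimizing.
4. Compare energy terms and atomic forces against tolerances chosen beforehand, tracing any mismatch to its term.

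Keep the default parameters, and accept the migration once all twenty snapshots agree within those tolerances.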